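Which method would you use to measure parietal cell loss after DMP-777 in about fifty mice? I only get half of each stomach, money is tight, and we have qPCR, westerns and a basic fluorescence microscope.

I'd count parietal cells on sections stained for H+/K+-ATPase. They are large and stain brightly, so a basic fluorescence microscope is enough, and one vial of antibody should cover fifty mice. Counting also measures cell loss directly, whereas RNA and protein levels can change in surviving cells.

Take the same half of each stomach, pin it flat, and fix overnight in 4% paraformaldehyde at 4°C. Cut two or three lengthwise strips through the corpus and embed them on edge in paraffin. Putting several mice in each block, in a mapped, asymmetric layout with treatments mixed, cuts costs considerably.

Use 5 µm sections, citrate retrieval at pH 6, and an antibody against ATP4A or ATP4B overnight at 4°C, followed by a red or far-red secondary and DAPI. Titrate around the supplier's dilution on one vehicle and one treated stomach first. Include a section without primary, since parietal cells autofluoresce and anti-mouse secondaries pick up tissue IgG.

Count nucleated positive cells in 20 to 30 full-length glands per mouse, blinded, and report the mean per gland, with each mouse as one data point. Stay away from the antral and forestomach borders, where numbers are naturally low. Avoid percentage of mucosal area, because foveolar hyperplasia after DMP-777 would exaggerate the loss. Keep the interval from last dose to harvest constant too, as parietal cells return after withdrawal.

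If sectioning is unaffordable, Atp4a or Atp4b qPCR on a consistent piece of corpus is the best fallback, ideally checked against counts in a few mice. Freeze a sliver before fixation to keep that option open. Westerns are only worth the effort if you specifically need pump protein levels.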